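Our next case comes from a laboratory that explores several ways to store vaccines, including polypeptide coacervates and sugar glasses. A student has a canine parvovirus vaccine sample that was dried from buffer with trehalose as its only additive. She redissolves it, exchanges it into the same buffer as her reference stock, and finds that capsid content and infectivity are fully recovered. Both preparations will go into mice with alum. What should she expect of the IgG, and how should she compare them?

You may remember a case where good recovery misleads us. Virus released from poly(lysine)/poly(glutamate) coacervates and given with alum should be expected to raise less IgG, even when it is unheated and fully infectious. The polypeptides travel with it and may cover epitopes or compete for alum, although the evidence is limited and neither explanation is proven.

Now ask what was in this student's tube. Trehalose was the only additive, so there are no polypeptides to carry over. Her buffer exchange has also made the vehicles alike. She has no reason to borrow the coacervate prediction or spend mice on polymer controls.

She should go ahead with the ordinary comparison, taking similar responses as her working expectation. She matches capsid and alum doses, immunizes both groups on one schedule, and titrates the sera against native antigen. Then she divides the dried sample's geometric mean titer by that of the reference. If the lower confidence bound exceeds the margin she set in advance, she can report that drying preserved immunogenicity.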